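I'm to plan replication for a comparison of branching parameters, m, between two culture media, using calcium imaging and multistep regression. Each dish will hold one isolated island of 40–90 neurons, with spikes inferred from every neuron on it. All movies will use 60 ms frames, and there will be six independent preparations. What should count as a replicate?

Mismatched frame rates would be the obvious worry, but ours are identical.

The small, unequal counts give me more pause, since a score can follow an incidental property of the sample. In lysate binding assays, nucleic acids mimic binding, probably by thickening the solution. Likewise, m reads low when a fixed subset of neurons is summed into slow frames, so groups with fewer recorded cells look less critical.

But that bias needs both slow frames and unobserved neurons. Each island is an entire network, and I'll record all of it. There is no subsampling to correct.

I'll keep every neuron, run the usual stationarity tests, and fit one m per island. Then I'll average within each preparation and medium, giving six paired replicates.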